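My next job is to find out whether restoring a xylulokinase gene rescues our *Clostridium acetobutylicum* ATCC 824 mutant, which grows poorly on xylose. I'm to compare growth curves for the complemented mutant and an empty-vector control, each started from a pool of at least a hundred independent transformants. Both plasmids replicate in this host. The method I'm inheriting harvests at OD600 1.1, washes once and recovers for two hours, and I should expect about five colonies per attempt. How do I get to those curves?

At five colonies a time, the two pools would take forty electroporations, so yield comes first. In the parent strain, earlier harvest, two washes, DMSO and longer recovery give roughly 3,000 times more transformants. No one change has been shown to be responsible, so I'll make them all.

1. I'll methylate both plasmids in *E. coli* carrying pAN2.
2. I'll grow serial dilutions of the mutant overnight in 2×YTG, anaerobically at 37°C, and add 10 mL of one still growing well to 310 mL of medium.
3. At OD600 0.2–0.25, I'll spin the culture in six tubes at 5,000 × g for 10 minutes at 4°C. If I want more cells, I'll grow more culture rather than wait.
4. I'll wash each pellet with 40 mL, then 15 mL, of ice-cold anaerobic buffer (270 mM sucrose, 5 mM Na₂HPO₄, 5 mM NaH₂PO₄, pH 7.4), pooling into two tubes before the last spin.
5. I'll resuspend in about 1.6 mL altogether and add DMSO to 10% (w/v), even though I'm using the cells immediately.
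6. I'll hold 590 µL with at least 10 µg of plasmid on ice for two minutes, then pulse at 2.0 kV, 25 µF and infinite resistance in a cuvette that takes this volume.
7. I'll add 1 mL of warm anaerobic 2×YTG, transfer into another 9 mL and leave it for at least four hours at 37°C.
8. I'll pellet at room temperature, resuspend in 0.5 mL and plate dilutions on selective clostridial growth medium.

Results vary between labs, and our mutant may not match its parent, so I'll run the inherited method alongside using the empty vector. For each, I'll calculate colonies ÷ (µg of DNA × fraction plated). A clear win, confirmed with a second batch, means I switch. Otherwise I keep the old method, and if both are poor I check methylation and oxygen exposure.

Then I'll transform both plasmids by the chosen method, pool at least a hundred colonies of each and start the xylose curves at matched densities.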